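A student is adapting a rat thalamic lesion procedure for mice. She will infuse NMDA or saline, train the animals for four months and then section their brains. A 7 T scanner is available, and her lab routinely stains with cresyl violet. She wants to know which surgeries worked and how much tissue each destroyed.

**When can she identify failures?** She should try T2 imaging one hour after infusion. In rats, successful sites are brightly outlined by then, while vehicle leaves almost nothing.

**Does the bright volume equal the damage?** No. Oedema makes it roughly fivefold larger, too variably to correct.

**How should she measure the damage?** She should trace the neuron-free zone with NeuN. Cresyl violet also stains glia, so low-power tracing misses about half, and more after months. Results vary between labs and mice may differ, so she should first check pilot scans against both stains.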